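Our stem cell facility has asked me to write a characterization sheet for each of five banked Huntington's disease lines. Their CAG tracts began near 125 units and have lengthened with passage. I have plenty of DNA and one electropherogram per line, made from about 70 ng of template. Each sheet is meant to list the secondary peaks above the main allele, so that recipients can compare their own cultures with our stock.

A recipient could find different secondary peaks in identical DNA and wrongly discard a culture. Ten thousand genomes sounds ample, but mass does not tell me how many long molecules get copied in the opening cycles. If few do, part of the pattern belongs to the tube. Support for this comes from sparse mouse data and the mechanism is unsettled, so I should test our material.

First I will amplify a few stocks about eight times each, and reinject one product to see what the instrument alone contributes. Every line then needs its own three to five separate amplifications, or more if the squared ratio of pilot standard deviation to acceptable standard error is larger.

With traces scaled to equal area, I will fit Gaussians over the stutter envelopes and align components using a window much narrower than their separation. The sheet will state how often each peak appeared, alongside means and standard deviations for position, height and area. Sporadic peaks will carry a warning. A line with few stable peaks gets an averaged profile and expanded fraction as its reference.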